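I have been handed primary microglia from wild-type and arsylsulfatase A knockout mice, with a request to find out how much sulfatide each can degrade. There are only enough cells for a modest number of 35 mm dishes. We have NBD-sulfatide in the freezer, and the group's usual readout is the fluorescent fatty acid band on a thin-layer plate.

These are microglia, which can release labeled fatty acid even without arylsulfatase A, apparently by direct deacylation. I will need to see galactosylceramide too before crediting that enzyme.

Seeing it depends on loading enough substrate and looking in the right place. Sulfatide carries a negative charge, so I can deliver it with a cationic DNA reagent. For each dish I will take up 5 nmol of dried lipid in 1.5 µL methanol, mix in 1.5 µL FuGENE HD, and add this to phenol red-free medium. The cells get 6 hours at 37 °C, a wash and an 18-hour chase.

I must keep the chase medium, since most product ends up there. I will concentrate its lipids on C18 and run them beside NBD-labeled sulfatide, galactosylceramide and fatty acid.

Microglia can be loaded this way, but the three- to fourfold advantage over albumin is known only for astrocytoma cells. My first dishes will therefore go to comparing both carriers for viability and label per milligram of protein, with microscopy to confirm internalization.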